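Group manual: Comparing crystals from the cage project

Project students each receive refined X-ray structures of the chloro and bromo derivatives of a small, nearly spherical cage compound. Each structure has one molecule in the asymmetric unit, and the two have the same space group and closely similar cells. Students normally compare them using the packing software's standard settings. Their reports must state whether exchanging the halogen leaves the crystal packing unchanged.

1. Consider molecular shape, because it determines what an overlay samples. With long or flat molecules, Mercury's default cluster of 15 can stay within a double layer and miss a change in stacking. These cages are nearly spherical, so their nearest neighbours surround them on all sides. The standard size is suitable.
2. Open Crystal Packing Similarity and allow molecular differences, so that the halogen exchange does not prevent a match. Keep 15 molecules, a distance tolerance of 20% and an angle tolerance of 20°.
3. Look at the superposition as you normally would. Note how many molecules match as well as the root-mean-square deviation, which is calculated from those molecules alone.
4. If all 15 match, report the pair as isostructural and list the atoms and settings used. A similarity confined to every second molecule, which XPac can label 3-D, would leave unmatched neighbours in this shell. A complete shell, together with the corresponding cells and symmetry, supports the ordinary conclusion without a larger run.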